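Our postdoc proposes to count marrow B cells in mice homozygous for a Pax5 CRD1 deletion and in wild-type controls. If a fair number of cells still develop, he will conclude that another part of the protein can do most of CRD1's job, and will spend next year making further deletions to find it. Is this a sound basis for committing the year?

He needs another cross first. These homozygotes make two- to threefold more Pax5 in pro-B cells, and the surplus probably props up development. Over a null, the deletion gives nearer-normal protein and a more severe defect, so homozygotes could overstate what the remaining protein normally achieves. He should count cells and measure Pax5 in Δ/−, Δ/Δ, +/− and +/+ mice together, reporting both mutant doses. A single copy may itself exaggerate the defect, so neither dose should decide alone. Commit the year if substantial development persists at both.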